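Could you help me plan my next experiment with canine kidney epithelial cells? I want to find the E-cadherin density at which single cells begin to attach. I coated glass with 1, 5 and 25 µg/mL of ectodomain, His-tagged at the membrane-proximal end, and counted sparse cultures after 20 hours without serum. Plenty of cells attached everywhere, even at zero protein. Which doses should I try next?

First, passivate the glass with polyethylene glycol (PEG). Your cells may be attaching through proteins they shed, which could conceal cadherin's contribution at any dose. Put PEG-silane between hexagonally arranged 5 nm gold dots, and orient your tagged protein on them with nickel-loaded thiol-nitrilotriacetic acid. Vary the spacing d from 30 to 140 nm, going wider if attachment persists. One protein per dot gives 1.155 × 10⁶/d² molecules/µm². Results elsewhere are mixed, so compare bare glass with PEG alone, and proceed only if PEG stays essentially empty for all 20 hours.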